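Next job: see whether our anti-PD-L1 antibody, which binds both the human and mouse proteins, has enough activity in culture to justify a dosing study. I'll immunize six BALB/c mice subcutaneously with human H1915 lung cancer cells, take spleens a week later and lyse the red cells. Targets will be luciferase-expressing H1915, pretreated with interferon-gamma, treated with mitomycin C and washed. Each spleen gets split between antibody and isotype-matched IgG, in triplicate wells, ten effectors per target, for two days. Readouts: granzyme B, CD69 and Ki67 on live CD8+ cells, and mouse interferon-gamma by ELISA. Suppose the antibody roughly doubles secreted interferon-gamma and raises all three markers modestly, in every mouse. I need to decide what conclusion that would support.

The ELISA measures interferon-gamma from any mouse cell in the well, while the flow markers report activation specifically in CD8+ cells. Human interferon-gamma left from pretreatment should not contribute, given the washing and the species-specific assay.

One concern is that the culture or antibody activates T cells regardless of the immunization. However, both arms share the same spleen, targets and medium, so background stimulation is present in each. PD-L1 blockade also releases a brake on antigen receptor signalling and does little to resting T cells by itself. An inactive antibody should therefore leave the paired wells about equal. The primed response will be largely against foreign human proteins, many presented by mouse cells, but that is an adequate stimulus for testing activity.

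A second concern is that antibody-coated targets could engage Fc receptors on NK or myeloid cells, which a non-binding isotype would not reproduce. This is negligible with an Fc-silent antibody, but an effector-competent one could generate some of the interferon-gamma and bystander CD69. To overturn the reading, it would also have to explain the granzyme B and Ki67 increases within CD8+ cells. That is possible through cytokines, but enhancement of a primed T cell response is the likelier explanation for the whole pattern. An Fc-silent version or F(ab')2 would separate the two if the mechanism matters.

The result would support the conclusion that the antibody reproducibly enhances activation, including that of CD8+ cells, in immunized mouse splenocytes cultured with H1915, consistent with PD-L1 blockade. That is enough to justify a dosing study. It would not establish tumour-antigen specificity, increased killing or efficacy in animals, nor whether the relevant PD-L1 is on the human targets or the mouse cells, but the decision to proceed does not depend on those claims.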